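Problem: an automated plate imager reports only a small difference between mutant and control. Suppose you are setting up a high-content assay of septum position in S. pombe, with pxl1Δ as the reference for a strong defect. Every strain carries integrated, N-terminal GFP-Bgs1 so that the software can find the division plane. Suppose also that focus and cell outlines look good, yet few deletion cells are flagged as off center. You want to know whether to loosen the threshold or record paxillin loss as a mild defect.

The GFP-Bgs1 allele in the reference mutant is the first thing to examine. This fusion partially suppresses the ring sliding and septation defects of pxl1Δ. An imager can therefore measure every cell correctly and still return a weak phenotype, one that probably understates the importance of Pxl1. Putting the fusion in every well does not remove the problem, because it reduces misplacement in the mutant while wild type has almost none to begin with.

To resolve it, work through these steps.

1. Leave the threshold alone. Loosening it would change the definition of a misplaced septum while leaving the rescue in place.

2. Prepare a plate with four genotypes: wild type and pxl1Δ, each with tagged and untagged Bgs1. Give each genotype several independent isolates.

3. Stain cells in early log phase with 50 μg/ml Calcofluor White. Detect septa in that channel for every well, so that all strains are measured the same way.

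4. Export cell length L and the shorter septum-to-tip distance d. Compute percent offset as 100 × (L/2 − d)/L and flag values greater than 10%. Report singly septated and multiseptated cells as separate classes.

5. Inspect the untagged wells. About one septum in three should be flagged in the deletion, and practically none in wild type. If the software disagrees sharply, measure some images by hand and confirm the strains.

6. Compare the gap between mutant and wild type in the two backgrounds. Repeat this for other mutants you add, since the bias depends on the combination. GFP-Bgs1 can also partly rescue cell shape and slow constriction in rng2ΔIQ.

7. Mark any existing fluorescence-only results with their GFP-Bgs1 background.

Make untagged pxl1Δ the assay's reference for a strong defect, and grade paxillin loss from those wells.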